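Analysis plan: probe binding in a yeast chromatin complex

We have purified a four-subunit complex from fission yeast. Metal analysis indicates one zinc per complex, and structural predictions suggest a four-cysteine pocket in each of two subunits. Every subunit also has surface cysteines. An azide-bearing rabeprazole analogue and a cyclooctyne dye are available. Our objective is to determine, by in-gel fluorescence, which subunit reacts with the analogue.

Labelling will be brief and will take place with N-ethylmaleimide (NEM) present throughout. The probe forms a disulfide that surface thiols, or ligands released when zinc leaves, can attack. Blocking afterwards would allow the target to fade and a bystander to gain signal. NEM caps these thiols as they become available, whereas zinc-bound cysteines are largely spared and still react with probe.

1. We will thaw the complex on ice and bring it to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, excluding reductants and chelators.
2. Aliquots will receive 2 µM azide probe together with freshly dissolved NEM at 0, 1, 10 or 50 mM, all as final concentrations.
3. After 10 minutes at room temperature, we will immediately perform the copper-free click reaction, with NEM still present.
4. We will run a non-reducing gel, scan its fluorescence and stain for total protein to identify the bands.
5. We will adopt the lowest NEM concentration that gives sharp, selective labelling.
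6. At that concentration, we will run three negative controls: the non-activatable thioether probe, reduction after labelling, and treatment with 2.5 mM EDTA plus 1% SDS before labelling. Each should remove the signal. Neither NEM nor EDTA alone serves this purpose.
7. We will measure intact subunit masses after NEM alone. Each mass gain divided by 125 Da should approximate that subunit's count of non-coordinating cysteines. A clear surplus will prompt a lower dose or shorter exposure.

We will assign the target as the subunit that labels in NEM and loses its signal in all three controls. Confirmation will use several single-ligand mutants, since one ligand may be dispensable.

Support for this approach is qualitative and narrow, so our concentration series will establish how much it helps here. Because zinc protects imperfectly, we will not report occupancy.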